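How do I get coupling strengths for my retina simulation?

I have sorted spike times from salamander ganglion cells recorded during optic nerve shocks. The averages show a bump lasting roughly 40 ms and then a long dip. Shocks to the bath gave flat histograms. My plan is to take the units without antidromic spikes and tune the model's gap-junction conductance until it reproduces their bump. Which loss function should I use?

That fit could greatly overestimate conductance, whatever the loss, because it assigns the whole bump to coupling. Early excitation tends to persist under gap-junction blockade that abolishes the dip. Nerve stimulation may briefly make cells more excitable, a possibility that your unit selection and flat bath histograms both leave open.

Get a defensible fitting target first:

1. Keep units with baselines above 1 Hz, so dips are measurable.
2. Record them with and without 100 µM meclofenamic acid, comparing bump and dip separately against the 320 ms before each shock.
3. Take a vanished dip as your sign that the drug worked. Model any remaining bump as a separate stimulation term.
4. In another run, block inhibition with 100 µM picrotoxin and 1 µM strychnine. A dip sensitive to both treatments can constrain a pathway through coupled amacrine cells.

Leave the stimulation term mechanistically neutral, because support for intrinsic excitability is sparse and indirect. If new recordings are impossible, take conductances from independent measurements. Coupling still matters for natural correlated firing.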